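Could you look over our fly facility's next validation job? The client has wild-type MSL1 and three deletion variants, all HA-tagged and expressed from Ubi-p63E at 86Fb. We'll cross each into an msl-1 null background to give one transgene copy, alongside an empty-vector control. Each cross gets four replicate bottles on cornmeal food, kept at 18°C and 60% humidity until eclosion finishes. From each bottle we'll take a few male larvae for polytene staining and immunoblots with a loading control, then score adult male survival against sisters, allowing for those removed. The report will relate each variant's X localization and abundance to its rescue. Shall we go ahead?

Your shared landing site, promoter and copy number make this a fair comparison, and 86Fb on the third chromosome segregates independently of msl-1 on the second. A deletion could destabilize the protein or leave it intact but off the X, and the blots and polytenes together should distinguish those outcomes.

The sisters will express the transgene too, but they lack the MSL2 needed to assemble the complex, so they should remain a sound denominator. Growth at 18°C and partial rescue will both delay males, which you cover by waiting until eclosion finishes. Ubi-p63E may not reproduce native levels, though the wild-type construct gives you the appropriate benchmark. Unrescued males generally survive into late larval life, so even inactive variants should yield some material, albeit with poorer chromosomes.

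The step I am less sure of is which larvae reach the slide. Since null males die, the crosses presumably involve a balancer, and the bottles will then also contain brothers with a working msl-1 copy. Curly wings identify those as adults, but plain CyO does not reveal them as larvae. Where rescue is poor, the healthy wandering males you would naturally pick will mostly be those brothers. Their native MSL1 can dimerize with a tagged variant and carry it to the X, or compete with it and alter its stability. You would risk reporting normal localization without rescue when the two observations came from different genotypes. Those larvae would also be wrongly credited to the null class in your survival correction. Your stocks may already prevent this, but the outline doesn't say.

Yes, go ahead, provided the null larvae can be recognized when you pick them. Use a larval-visible balancer such as CyO-GFP in every balanced parent, and take only GFP-negative males for staining and blots. If your stocks are already marked that way, run the job as written.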